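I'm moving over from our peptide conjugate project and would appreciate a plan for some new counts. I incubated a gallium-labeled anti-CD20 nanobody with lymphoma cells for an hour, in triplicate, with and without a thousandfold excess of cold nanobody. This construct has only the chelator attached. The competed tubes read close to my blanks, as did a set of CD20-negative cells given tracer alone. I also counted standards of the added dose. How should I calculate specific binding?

A competition assay measures receptor binding as long as the competitor leaves all other binding unchanged. Cell-penetrating peptides such as penetratin can undermine this by making a tracer stick to cells in a way that cold nanobody partly reverses. For those constructs, you would compete on negative cells too and take away the loss seen there.

Yours has only a chelator attached, and it behaves accordingly, with essentially nothing on the negative cells for a competitor to remove. You can use the conventional analysis on the tubes you already have.

Subtract the counter background and correct every tube for decay to one reference time. Use your standards to express the results as percent of added dose for a fixed number of cells. Then take the mean without competitor minus the mean with competitor. Its standard error is the square root of the sum of the two squared standard errors. Report that difference as specific binding, and divide by the uncompeted mean to give the specific proportion.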